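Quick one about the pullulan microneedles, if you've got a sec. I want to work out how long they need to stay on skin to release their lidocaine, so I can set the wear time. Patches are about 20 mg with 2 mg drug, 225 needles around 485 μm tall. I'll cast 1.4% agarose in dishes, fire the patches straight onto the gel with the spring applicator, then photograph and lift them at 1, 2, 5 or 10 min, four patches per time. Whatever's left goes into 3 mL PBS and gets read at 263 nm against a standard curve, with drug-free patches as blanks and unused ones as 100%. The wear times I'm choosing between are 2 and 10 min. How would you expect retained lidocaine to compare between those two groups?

Let's sketch where the drug sits. If we assume pyramidal needles with bases 200 to 300 μm wide, 225 of them come to roughly 1.5 to 3 μL, or 2 to 4 mg of a 20 mg patch. Unless you load only the tips, most of the lidocaine is in the backing.

On skin, the inserted tips meet tissue fluid while that backing rests against fairly dry stratum corneum. On bare agarose, we are firing it onto a soft surface that is 98.6% water. The backing gets wet along with the needles, and thin pullulan films disintegrate in seconds to a couple of minutes when wet. For our comparison to work, the backing would have to stay intact and liftable for several minutes, which is unlikely. More probably it becomes a sticky smear, and whatever we fail to lift is counted as released, even if it is just lying on the surface.

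The UV measurement itself is reasonable, since 2 mg in 3 mL gives a readily measurable signal at 263 nm. But neither the blanks nor the unused patches can distinguish needle delivery from loss of the backing.

We should therefore expect little recoverable lidocaine at either 2 or 10 minutes, with any difference largely reflecting how much softened residue we can pick up. That would not show that 2 minutes is enough on skin. One patch watched on the gel would quickly check this. We could then cover the agarose with a thin Parafilm layer that the needles demonstrably pierce, keeping the backing dry. To set the wear time, we should compare 2 and 10 minutes on excised pig skin with a blotted surface, measuring drug in the wiped skin by HPLC as well as in the patch, because the needles may carry only 10 to 20% of the dose.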